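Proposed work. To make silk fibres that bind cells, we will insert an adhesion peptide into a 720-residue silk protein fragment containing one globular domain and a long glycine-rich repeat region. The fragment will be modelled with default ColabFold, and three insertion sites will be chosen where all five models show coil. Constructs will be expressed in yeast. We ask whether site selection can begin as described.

Review. The selection rule treats agreement as confirmation, although all the predictions draw on one input. When that input has a hole in it, repeated calculations can reproduce the same error faithfully.

The shared input here is the MMseqs2 alignment. It can cover a globular domain while nearly missing adjacent repeats, probably through suppression of compositionally biased hits, and uncovered repeats tend to be modelled as coil. The authors could therefore overestimate the room for insertions and interrupt a fold that the fibre needs.

Site selection should wait until they have checked depth residue by residue and repeated the search with Jackhmmer, which can turn such coil into a consistent candidate fold. They should leave the repeats unmasked, merge hits from UniRef90, small BFD and MGnify, and predict five models with eight ensemble passes. A recurring topology deserves consideration even at a pLDDT near 50, although it may be an invention of the predictor. If one appears, they should spare its core and test each insertion for fibre formation.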